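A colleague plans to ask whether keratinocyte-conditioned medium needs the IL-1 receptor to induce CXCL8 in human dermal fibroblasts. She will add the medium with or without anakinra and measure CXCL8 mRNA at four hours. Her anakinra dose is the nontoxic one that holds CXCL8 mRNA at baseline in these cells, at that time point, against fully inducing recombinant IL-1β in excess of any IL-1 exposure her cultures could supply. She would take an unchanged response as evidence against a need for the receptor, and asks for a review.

The thing to look for in a plan like this is how the antagonist dose was justified. Trouble arises when blockade is judged on one transcript and a negative result is read from another. In human proximal tubular cells given IL-1β, anakinra can reduce IL-1β mRNA to about a tenth while Fas induction persists, probably because a little remaining signal is enough for Fas.

Her dose, however, is justified on CXCL8 itself. It blocks that gene in the same cells, at the same time point, against a ligand challenge that covers her experiment. She has no need for a further dose series, and can proceed as follows.

1. Plate fibroblasts for four conditions: control medium and conditioned medium, each with vehicle or anakinra. Control medium with anakinra will reveal any effect of the drug on resting expression.
2. Add anakinra at the established dose and with the usual pretreatment, and keep it present during stimulation, so that the conditions match those under which it works.
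3. Harvest all wells at four hours and measure CXCL8 mRNA against stable reference genes. Repeat with independent cultures and preparations of medium.
4. Confirm that conditioned medium induces CXCL8 with vehicle, since there must be a response to block.
5. Compare induction with and without anakinra, each against its matching control, and report the difference with its confidence interval.

A fall would indicate that the IL-1 receptor contributes to the response. An unchanged response would argue against the receptor being required. She is right to word her conclusion in terms of the receptor, because a claim about cell-made IL-1 wherever it acts would be a separate question, calling for knockdown and rescue.

The design and the intended reading are both sound. She should run the experiment at her single anakinra dose.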